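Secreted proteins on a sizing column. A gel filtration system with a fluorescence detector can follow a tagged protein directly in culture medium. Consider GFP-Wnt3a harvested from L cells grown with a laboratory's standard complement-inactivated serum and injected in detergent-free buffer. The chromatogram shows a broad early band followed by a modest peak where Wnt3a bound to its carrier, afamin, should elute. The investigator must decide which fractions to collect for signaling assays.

It is tempting to keep the carrier peak and discard the early band as dead aggregate. That choice could waste most of the usable Wnt. Complement inactivation at 56 °C reduces serum's ability to form the afamin complex, leaving mainly high-molecular-weight assemblies. Because this happens before separation, the loss seen at 7 S in a centrifuge also matters on a column.

To establish the cause, grow cells with heated and unheated portions of one serum lot, and with the heated portion plus purified afamin. Inject each medium unconcentrated, subtract a trace from nonexpressing cells, and divide each band's area by the total. Omitting heat or supplying afamin should enlarge the carrier peak, and either is appropriate when that complex is wanted. Even then, roughly half the Wnt in the medium remains in assemblies.

These assemblies appear active and can be dissociated by Wnt-binding proteins such as the Frizzled8 cysteine-rich domain. Collect both pools and compare reporter activity per unit of background-subtracted fluorescence. Check recovery as well, since dilution and adsorption on a column can change the proportions.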